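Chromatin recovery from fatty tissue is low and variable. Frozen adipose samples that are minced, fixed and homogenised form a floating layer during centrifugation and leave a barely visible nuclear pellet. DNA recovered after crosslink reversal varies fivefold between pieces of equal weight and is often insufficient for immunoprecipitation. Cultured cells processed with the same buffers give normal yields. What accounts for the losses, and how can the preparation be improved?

The likeliest loss is nuclei trapped in the floating fat, either within unbroken adipocytes or in fixed debris. Adipose also contains few nuclei per gram, and differences in adipocyte size and stromal content make weight a poor guide to yield. To locate the loss, reverse crosslinks and measure DNA fluorometrically in the fat layer, supernatant, pellet and any filter residue.

DNA in the fat or residue calls for better disruption. Pulverise 200 to 500 mg under liquid nitrogen, fix in 1% formaldehyde for 10 minutes at room temperature, quench with 125 mM glycine and wash, retaining any floating tissue. Dounce in at least ten volumes of cold hypotonic buffer with 0.5% NP-40, checking nuclear release with DAPI. Filter through 100 µm mesh and spin at 1,000 g for 10 minutes in a swinging bucket rotor. Re-extract the fat layer, pool the pellets in a clean tube and wash twice, because residual lipid impairs sonication.

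If DNA reaches the pellet but remains insoluble after sonication, shorten fixation or shear in more SDS, diluting to 0.1% for immunoprecipitation. If every fraction is low, pool more tissue.

Should recovery remain poor, isolate nuclei before fixing, which suits histone marks but risks losing transient binders. Either way, match immunoprecipitations by measured DNA rather than tissue weight.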